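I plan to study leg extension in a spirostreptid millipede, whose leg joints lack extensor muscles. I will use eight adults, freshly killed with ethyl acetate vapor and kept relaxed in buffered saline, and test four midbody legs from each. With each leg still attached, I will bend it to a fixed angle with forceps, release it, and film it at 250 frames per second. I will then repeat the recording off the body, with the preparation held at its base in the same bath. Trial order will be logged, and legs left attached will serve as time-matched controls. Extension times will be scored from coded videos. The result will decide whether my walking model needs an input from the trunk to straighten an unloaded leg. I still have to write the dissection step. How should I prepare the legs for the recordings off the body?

A leg that straightens on film could be driven by elastic cuticle at the joints or by fluid pushing on the joint membranes, and the movement would look much the same. Removing the trunk only separates these if it also removes the pressure. If I tie or glue the stump shut, bending the leg could pressurize the trapped hemolymph, which would push it straight on release. I might then credit the joints with a spring that I had made myself.

The holder could do this too. Forceps or a clamp across such a narrow base could close the cavity as well as a ligature, and so could pushing the stump into wax. The mounting therefore belongs in the dissection step.

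The usual reason to seal a stump is to prevent drying, but that can't happen under saline. Some exchange with the bath is likely, though it should matter little over a few minutes. Ethyl acetate or time since death could stiffen the flexors and mask recoil, but that should also show in the attached recordings and time-matched controls. Cutting through the leg itself worries me more, since freeing flexors from their origins could remove resistance and speed extension. Keeping the coxa whole should preserve the muscles that lie within the leg, although those arriving from the trunk will inevitably be cut.

A dead trunk generates no active pressure, so similar times on and off the body wouldn't show that living animals never use it. Still, if an open leg straightens fully within the time of a walking swing, I can be fairly confident that the model needs no trunk input for unloaded extension. Slow or partial extension would favor including one, less firmly.

I'll cut each leg free under saline where the coxa meets the body, leave the cut end open, and record promptly in its original orientation. I'll hold it by gluing only the outer wall of the coxa to a pin. Just before filming, I'll check under the microscope that the opening is clear of glue, clot, tissue and air.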